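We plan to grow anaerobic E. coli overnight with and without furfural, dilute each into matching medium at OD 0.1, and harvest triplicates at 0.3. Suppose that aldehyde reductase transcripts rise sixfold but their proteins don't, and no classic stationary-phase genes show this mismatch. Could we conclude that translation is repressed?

Your cells will barely have left their previous cultures, and living material carries its past into an assay. Rat fat from fasted donors, for instance, fails to show a usual hormone response even under standard culture conditions.

A third of your harvested biomass is inherited. Transcripts turn over in minutes, but most proteins persist. Untreated overnights can accumulate acetaldehyde and induce detoxification genes even more strongly than treated ones, which may clear their aldehyde and relax. Your control could therefore start rich in reductase, hiding real induction.

So you couldn't. The evidence for carryover is circumstantial, but neither matching media nor missing stationary-phase genes excludes it. Measure the reductases in both inocula, and resample after about eight exponential doublings. Meanwhile, report transcript induction without a detectable protein difference at 1.6 doublings, naming carryover as plausible.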